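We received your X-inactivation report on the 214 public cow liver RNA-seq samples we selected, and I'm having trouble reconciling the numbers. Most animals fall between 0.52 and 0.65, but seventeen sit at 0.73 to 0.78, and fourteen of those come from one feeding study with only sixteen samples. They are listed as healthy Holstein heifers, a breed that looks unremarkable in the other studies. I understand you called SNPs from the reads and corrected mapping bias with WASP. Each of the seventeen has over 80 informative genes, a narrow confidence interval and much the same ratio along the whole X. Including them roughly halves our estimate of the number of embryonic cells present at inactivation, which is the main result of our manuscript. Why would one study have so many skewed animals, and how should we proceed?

My best bet is that those libraries each contain RNA from two animals. In an equal mixture, a SNP heterozygous in one and homozygous in the other gives about 0.75, just where your seventeen cluster. Calling SNPs from RNA mistakes these for ordinary heterozygous sites, and WASP, a narrow confidence interval and consistency along the X do not protect against that. Chance skewing should give a tapering tail across studies.

Before reading these ratios as X-inactivation, we should run the identical calling, filtering and fitting on each sample's two autosomes closest in size to the X. Balanced autosomes typically give folded (major allele) estimates of 0.50 to 0.60, which we should confirm in your ordinary samples. Exclude a sample if either reaches 0.60, even if the cause stays unknown, because X-inactivation cannot explain autosomal imbalance.

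To look for the cause, plot unfolded allele fractions at autosomal SNPs with at least 30 reads, comparing the seventeen with ordinary samples. That should separate three explanations:

1. Pooling, contamination or chimerism gives extra peaks, near 0.25 and 0.75 for an equal mixture, with too many apparently heterozygous sites. Check the study's methods and our mapping of runs to animals, and ask the authors whether they pooled livers. Wrongly merged runs can be reprocessed, but physical mixtures must be excluded.

2. Low library complexity gives one unusually broad peak at 0.5 and high duplication, and taking the major allele turns that noise into skew. Deduplicate, refit with a beta-binomial model and drop samples with too little coverage left.

3. Real skew leaves the autosomes tightly centred on 0.5, though so would an artefact confined to the X. Related heifers could share an X-linked variant affecting X choice or cell growth, so check kinship and X haplotypes, and confirm sex with XIST and Y genes. Inherited skew would also make them unsuitable for your cell count, which assumes random choice.

I would hold the cell number until all 214 have had this screen. It is inversely proportional to the variance around 0.5, so one animal at 0.75 contributes as much as 25 at 0.55. If pooling is confirmed, remove all sixteen samples from that study, and judge the other three outliers on their own autosomes, since excluding on skew alone would inflate the count. Report the filtered estimate with the full set as a sensitivity analysis. If the cause stays unclear, also show the estimate with each study left out in turn.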